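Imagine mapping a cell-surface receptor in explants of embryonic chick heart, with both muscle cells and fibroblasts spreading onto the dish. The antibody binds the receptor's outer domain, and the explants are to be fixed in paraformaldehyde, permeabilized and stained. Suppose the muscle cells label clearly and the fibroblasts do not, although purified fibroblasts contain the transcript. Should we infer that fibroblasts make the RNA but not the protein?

Fluorescence above background depends on both the amount of receptor and how well the procedure reveals it. As a rough model, write S = A × D, where S is specific signal, A is abundance and D is detectability.

Signal in muscle shows that A and D are both above zero in muscle. Near-zero signal in fibroblasts implies low A only if their own D is adequate, and the muscle measurement doesn't supply that value.

There is a precedent for caution in Drosophila larvae. With one Basigin antibody, fixed-first epidermis can be blank beside stained neurons, yet it labels when the antibody precedes fixation. The cause is unknown, and chick explants may behave differently. Still, an extracellular epitope and a negative that conflicts with the RNA justify a test. We should hold the biological material constant and vary the procedure:

1. Divide sibling explants into two groups, with no-primary controls in each to measure background.
2. Fix, permeabilize and stain the first group normally.
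3. Expose the second to primary while alive and without detergent. The fly timing of 15 minutes at room temperature is something to try first. Rinse three times in PBS, 3 minutes apart, fix immediately, then permeabilize and add secondary.
4. Keep dilution, permeabilizing detergent and imaging the same, since each could alter S.
5. Score fibroblasts in both groups.

Live labeling misses internal receptor and could introduce off-target signal, so brighter does not automatically mean better. If fibroblasts stain when fixed first, retain that order. If they stain only live, switch once knockdown in fibroblasts reduces the signal. If both groups are blank, exchange Triton X-100 for Tween-20 or the reverse, and try a reporter or second antibody before concluding that the protein is absent.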